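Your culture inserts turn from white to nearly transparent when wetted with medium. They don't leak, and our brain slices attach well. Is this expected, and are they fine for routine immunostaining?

Yes, that's expected, and they're fine for routine immunostaining. Hydrophilic PTFE membranes, the usual type for slice culture, look white when dry because their air-filled pores scatter light. They turn nearly clear once medium fills the pores.

Fix the slices on the insert with 4% paraformaldehyde above and below the membrane for about an hour at room temperature, then wash in PBS. Cut around each slice, leaving a margin to grip with forceps, and stain the pieces in a 24-well plate. Notching one corner helps you keep track of the tissue side.

A good starting point is to block and permeabilize for two hours in 5% normal serum with 0.3 to 0.5% Triton X-100. Follow with primary antibody for one to two nights at 4°C and secondary for three to four hours at room temperature, washing well after each. For thick slices or weak staining in the center, extend the primary to three days.

Mount with the tissue facing the coverslip so you aren't imaging through the membrane, and use a spacer to avoid squashing it. Keep the pieces wet throughout, as the membrane turns white again if it dries.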